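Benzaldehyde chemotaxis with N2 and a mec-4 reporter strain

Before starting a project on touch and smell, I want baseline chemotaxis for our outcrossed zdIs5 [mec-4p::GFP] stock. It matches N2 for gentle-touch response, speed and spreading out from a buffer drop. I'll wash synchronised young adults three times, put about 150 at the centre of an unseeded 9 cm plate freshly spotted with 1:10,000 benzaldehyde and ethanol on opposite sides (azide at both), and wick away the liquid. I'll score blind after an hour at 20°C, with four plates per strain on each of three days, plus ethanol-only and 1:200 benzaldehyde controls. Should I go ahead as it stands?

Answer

The main question with a reporter strain is whether it can do the walking that a chemotaxis index takes for granted. An integrated array can carry linked mutations or disturb the neurons expressing it, and touch-defective worms tend to be lethargic, which could look like poor smelling. Your stock is outcrossed, though, and matches N2 for touch, speed and dispersal from a drop. That covers the plausible ways of getting stranded at the origin. The mec-4 promoter also drives GFP in touch neurons, whereas dilute benzaldehyde is sensed mainly by AWC.

Concentration is worth a thought because benzaldehyde can repel at high doses, and prolonged exposure causes adaptation. At 1:10,000 you are well on the attractive side, and freshly spotted plates with previously unexposed worms give little reason to expect trouble within an hour. Attraction may be moderate, but that leaves room to see a difference which a saturating dose would hide. If it turns out weak, your 1:200 plates will separate a marginal stimulus from a failed assay, while the ethanol-only plates reveal directional bias.

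Given your interest in touch, I also wondered about the mechanical stimulation from washing and wicking. It could matter later, when you deliberately deliver a touch stimulus and ask how that changes odour responses. For this baseline, both strains receive the same handling and have the same touch sensitivity, and the washes remove bacteria that would otherwise compete with the odour.

As for numbers, about 150 animals on a 9 cm plate is a normal load, and azide holds the arrivals where they can be counted. Four plates per strain on each of three days, scored blind, should show both the daily variation and any strain difference large enough to affect your project.

Yes, go ahead as written. I see very little chance of this design misleading you, and I would expect the reporter to behave much like N2.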